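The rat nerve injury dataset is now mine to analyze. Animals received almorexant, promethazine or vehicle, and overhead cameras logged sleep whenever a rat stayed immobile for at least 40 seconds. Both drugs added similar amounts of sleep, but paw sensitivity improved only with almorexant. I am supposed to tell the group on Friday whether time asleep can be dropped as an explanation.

What the cameras actually measured was immobility. Promethazine is a sedating antihistamine, so a rat could easily sit awake for 40 seconds and be credited with sleep. If that happens more under one drug, the equal totals conceal unequal sleep. The vehicle rats were not sedated, so subtracting them will not help, and neither will filming more animals.

I need a subset with EEG/EMG recorded under the cameras, receiving each treatment at our doses and usual hour, in balanced order with washouts. I will score wake, NREM and REM hourly and split the totals by light and dark phase. Video minus EEG sleep gives each bias, and the real gain is the video gain minus (drug bias − vehicle bias). I cannot guess its size for this setup.

The deciding comparison is almorexant against promethazine on EEG total and NREM sleep. Unless the confidence intervals exclude gaps that are substantial beside the gain, we must reset the doses by EEG. On Friday I will say that duration is still possible, along with architecture and actions unrelated to sleep.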